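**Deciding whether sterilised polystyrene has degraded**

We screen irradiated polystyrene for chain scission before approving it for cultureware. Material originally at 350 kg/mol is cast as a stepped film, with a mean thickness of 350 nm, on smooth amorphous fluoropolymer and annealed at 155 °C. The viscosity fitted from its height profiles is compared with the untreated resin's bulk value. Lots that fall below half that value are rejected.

1. Allow a slip length b of 300–350 nm above roughly 100 kg/mol. This plateau scales with monomer size times monomers between entanglements; tens of nanometres suits only short chains.
2. Calculate F ≈ 1 + 3b/h₀, using mean thickness h₀. Here F is about 4, so a no-slip fit returns a quarter of the true viscosity and would fail an undamaged lot.
3. Anneal an identical film on bare silicon alongside, and base rejection on its no-slip viscosity. The coated sample alone cannot reliably distinguish sliding from chain scission.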